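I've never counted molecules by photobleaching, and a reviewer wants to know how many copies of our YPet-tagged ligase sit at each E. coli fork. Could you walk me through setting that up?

Divide each focus's initial intensity by the intensity of one YPet, measured from final bleaching steps.

Grow cells with ligase tagged at its native locus in minimal glycerol medium, and mount on agarose. Include a red fork marker, imaged first, and an untagged control. Focus in transmitted light, then stream at 514 nm with 5 to 20 ms exposures until everything bleaches.

Extract background-subtracted traces from a few hundred foci across three cultures. Find the single-molecule step size from the trace tails, and extrapolate each trace to time zero. Validate against a known standard, such as DnaQ-YPet at roughly three per fork. If you get only a few copies, check that your foci exceed those from YPet alone expressed from the ligase promoter, since on some setups free fluorophore gives faint, fork-like spots.

Unresolved sister forks double the count, while immature YPet lowers it. Ligase probably exchanges quickly, so report average occupancy. If exchange obscures the steps, calibrate using surface-immobilised YPet under identical illumination.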